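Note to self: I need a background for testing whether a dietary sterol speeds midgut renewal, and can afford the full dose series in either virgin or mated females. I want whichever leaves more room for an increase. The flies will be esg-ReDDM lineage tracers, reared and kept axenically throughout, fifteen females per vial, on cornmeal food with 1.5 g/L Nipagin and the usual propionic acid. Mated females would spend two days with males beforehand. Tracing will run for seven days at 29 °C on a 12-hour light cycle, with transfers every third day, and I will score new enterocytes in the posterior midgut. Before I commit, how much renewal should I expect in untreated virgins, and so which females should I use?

ReDDM will show me enterocytes made during the seven days after the temperature shift, as cells that retain the red nuclear label but have lost GFP. The room for an increase therefore depends on how much of the posterior midgut gets replaced that week without any sterol.

Mating raises juvenile hormone and ecdysone signalling, which promote stem cell division and gut growth. Two days with males should be enough to start that response, and it shouldn't require bacteria. Virgins lack this stimulus, so they should be quieter unless something in my conditions provokes repair.

Keeping flies at 29 °C speeds turnover and ageing, but one week in young adults is unlikely to produce an aged, hyperproliferative gut. Transfers every third day could ordinarily allow bacteria to build up, but these flies are axenic throughout, which should lower turnover. Fifteen females per vial isn't crowding. Nipagin at 1.5 g/L with propionic acid is an ordinary preservative regime, so I have no good reason to expect enough injury to erase the difference. The light cycle is unremarkable too.

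Could virgins be too quiet to respond? Their stem cells remain able to divide, and although a sterol might need the mated ovary to convert it into ecdysone, nothing here says this one does. Mated females could just as well mask a steroid-like effect by being stimulated already. Their gut growth would also add new enterocytes that I could mistake for replacement.

I will run the full dose series in virgins. I expect low renewal in untreated flies, roughly a tenth of posterior enterocytes newly labelled by day seven, with patchy variation between guts. My two precautions are to match the sterol vehicle across all doses, including zero, and to score the same posterior subregion in every fly. I am fairly confident that virgins leave more room for an increase, though the percentage itself is only a rough expectation.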